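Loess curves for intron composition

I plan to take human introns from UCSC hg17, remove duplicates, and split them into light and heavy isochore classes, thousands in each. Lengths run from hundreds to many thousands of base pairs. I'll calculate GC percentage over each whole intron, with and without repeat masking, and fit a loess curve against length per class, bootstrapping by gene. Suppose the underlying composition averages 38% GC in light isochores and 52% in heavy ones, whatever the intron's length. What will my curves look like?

You should get two roughly flat, well-separated curves, near 38% GC for light isochores and 52% for heavy ones.

Loess estimates the local mean, and you have supposed that this mean does not depend on length. Short introns will scatter more, with sampling alone giving a standard deviation of roughly three percentage points at 300 bases, against half a point at 10,000. That scatter goes in both directions, so it creates no slope. Splice signals have their own composition, but they occupy only a few dozen bases, enough to nudge the shortest introns by perhaps a point or so against a 14-point gap.

With thousands of introns per class, the bootstrap bands should be narrow through the middle and widen at the extremes, where sparse data may produce small wiggles. Masked GC, calculated over the remaining bases, should give much the same picture, shifting only to the extent that the repeats differ in composition from the sequence around them.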